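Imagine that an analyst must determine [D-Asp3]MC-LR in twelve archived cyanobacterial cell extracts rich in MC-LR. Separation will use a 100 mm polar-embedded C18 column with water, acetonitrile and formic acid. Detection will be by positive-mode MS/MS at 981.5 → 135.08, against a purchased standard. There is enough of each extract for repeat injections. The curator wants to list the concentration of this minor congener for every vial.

**1. Would a peak at the standard's retention time justify listing it as that congener?**

No. Some samples contain dmAdda variants, which lack a methyl on the Adda backbone. They overlap on this column and give the same transition, so they count as analyte and can outweigh a scarce one. Their usual levels in cyanobacterial material are not established.

**2. How can the analyst tell whether these vials contain them?**

Inject the extracts alongside the standard. Confirm the analyte with 539.3, 375.2 and 599.4, then inspect 553.3, 361.2 and 585.3 under its peak. If those three rise together beyond what the standard shows, the variants are present. An arbitrary ion ratio may miss them.

**3. What should the curator receive?**

Where those fragments are absent at adequate sensitivity, the usual result can stand. Elsewhere, try 539.3 as quantifier with 375.2 as qualifier. Both are weak at low levels and unproven for quantitation. Validation must cover quantitation limits and separation from a [Dha7]MC-LR standard, which also gives 539.3. Until then, list affected vials as summed isomers.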